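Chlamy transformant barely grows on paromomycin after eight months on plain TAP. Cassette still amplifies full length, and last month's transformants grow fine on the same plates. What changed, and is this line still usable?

The cassette has most likely been silenced. Chlamydomonas often shuts down transgenes during months without selection while leaving the DNA intact. Your PCR argues against deletion, and the newer transformants show that the plates support resistant cells, although the old line may always have had a lower tolerance.

A mixed culture is the other possibility, since a few cassette-bearing cells can still give a good band. Streak for single colonies on TAP, then test a dozen or so by PCR and spot them on 0, 5, 10 and 20 µg/ml paromomycin beside the parent and a recent transformant. Sensitive colonies that retain the cassette point to silencing, while PCR-negative ones point to a mixture.

Whether it's usable depends on its job. An insertional mutant should be fine, because the disruption doesn't need the marker to be expressed. Just confirm the insertion junction and phenotype in a clean subclone. If it's an expression line, check your protein by blot or fluorescence, since resistance and expression of your gene can be lost independently.

If a subclone still expresses well, maintain it on selection and cryopreserve it in liquid nitrogen. If none does, go back to an early stock or retransform, ideally into UVM4 or UVM11 if the background suits your experiment, as these silence transgenes much less.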